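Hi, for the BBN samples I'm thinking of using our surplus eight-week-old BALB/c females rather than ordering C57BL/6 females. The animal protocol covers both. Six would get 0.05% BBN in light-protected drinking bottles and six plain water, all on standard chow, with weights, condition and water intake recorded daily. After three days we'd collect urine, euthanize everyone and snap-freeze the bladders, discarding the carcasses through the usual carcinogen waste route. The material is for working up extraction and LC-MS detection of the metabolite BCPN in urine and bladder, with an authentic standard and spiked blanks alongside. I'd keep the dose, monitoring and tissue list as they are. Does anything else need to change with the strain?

The familiar 0.05% BBN regimen was developed to produce bladder tumors over months, and strain matters in that setting because susceptibility, latency and pathology determine the result. These mice will be exposed for three days to supply material for an analytical method. All I need to carry over is that they drink the compound, convert it to BCPN and excrete enough to detect.

Conversion depends on oxidation of BBN's alcohol group to a carboxylic acid, largely in the liver, using ordinary enzyme activities that BALB/c mice also have. The rate could differ from that in C57BL/6, but BCPN is a major urinary metabolite, and a few milliliters of water at 0.5 mg/ml delivers a milligram or two of BBN daily. A modest metabolic difference is very unlikely to push urine below LC-MS detection. Excretion begins within hours, so three days is ample.

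Might BALB/c females drink less of the treated water or tolerate it worse? It is possible, but daily intake, weight and condition records would already reveal that, and the exposure is short. The protected bottles deal with photodegradation, while the sex is unchanged and the protocol covers the strain.

Bladder tissue will probably give a smaller signal than urine, and some of that signal may come from residual urine. That would matter for a claim about tissue uptake, but it doesn't prevent working up extraction and detection, and it applies to either strain. Any strain-related difference in background or ion suppression is covered by having untreated animals of the same strain, whose material can be spiked with the authentic standard. Those spiked blanks will also help distinguish poor extraction from a low concentration. Since no one is using these animals to predict tumor yield or C57BL/6 exposure levels, I can't see what ordering new mice would buy.

Use the surplus BALB/c females with the dose, monitoring and tissue list as written. Nothing else needs to change.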